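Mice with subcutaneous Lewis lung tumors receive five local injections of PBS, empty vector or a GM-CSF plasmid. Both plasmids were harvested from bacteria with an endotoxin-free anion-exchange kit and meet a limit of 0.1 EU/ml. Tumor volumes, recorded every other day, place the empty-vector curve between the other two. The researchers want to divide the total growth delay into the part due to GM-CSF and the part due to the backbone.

Begin with how the dose is made. Bacteria are lysed, a column enriches the plasmid, and anything that co-purifies enters the syringe. The endotoxin assay detects only some of that material.

As rough bookkeeping, let D be the delay caused by DNA itself, C the delay from co-purified material, and G the delay from GM-CSF. Relative to PBS, empty vector gives D + C. The therapeutic plasmid gives G + D + C + I, where I is any interaction between the contaminant and the cytokine.

Calling the first quantity a CpG effect assumes that C is zero, which a negative endotoxin test cannot establish. Subtracting the two quantities still leaves G + I. We therefore need to remove C physically while preserving the DNA. Triton X-114 suits this purpose because it separates on warming, taking hydrophobic material with it and leaving DNA in the water.

Process both plasmids alike with endotoxin-free reagents:

1. Equilibrate the detergent three times against ten volumes of pH 8.0 TE, for six hours at 4°C and then overnight at 37°C. Retain the lower layer, reject the turbid boundary, and store at 4°C.
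2. Prepare DNA at 0.8 mg/ml in TE, adding pH 5.2 sodium acetate to 0.3 M.
3. Disperse 0.03 volumes of detergent by vortexing, and leave on ice for 15 minutes.
4. Split the phases with ten minutes at 37°C and two minutes at 400 × g, spinning at room temperature to prevent remixing.
5. Collect the aqueous top phase and extract it twice again.
6. Pellet the DNA from 0.7 volumes of room-temperature isopropanol, wash with cold 70% ethanol, redissolve in TE at 4°C for one to two days, and dilute in PBS.

Expect much of the empty-vector delay to go, although the supporting data are few. To check, follow growth with PBS and with one vector batch in both states, at equal dose and supercoiled fraction. Kit-only versus extracted vector estimates C, and extracted vector versus PBS estimates D. The two extracted plasmids then give G.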